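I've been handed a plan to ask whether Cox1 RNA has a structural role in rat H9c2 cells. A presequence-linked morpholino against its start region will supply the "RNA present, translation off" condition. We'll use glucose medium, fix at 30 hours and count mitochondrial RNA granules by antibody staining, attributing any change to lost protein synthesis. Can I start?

This design claims to remove a molecule's activity while preserving the molecule. Those aren't always separable, since how much message survives may depend on its use. If our RNA dwindles too, I could credit protein synthesis with an effect that belongs to the RNA.

In human cultures, a non-cleaving COX1 block can quickly and markedly lower the transcript. For rat cells that's only grounds to check, especially as translation inhibitors give different answers in different labs.

So I'll run a pilot first. I'll confirm silencing by labeling new mitochondrial proteins under emetine, then measure Cox1 RNA at 4, 12 and 30 hours against nuclear and untargeted mitochondrial references. A morpholino about 200 nucleotides in, verified to spare translation, will control for binding. I'll call the condition "RNA present" only if the measurements support it.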